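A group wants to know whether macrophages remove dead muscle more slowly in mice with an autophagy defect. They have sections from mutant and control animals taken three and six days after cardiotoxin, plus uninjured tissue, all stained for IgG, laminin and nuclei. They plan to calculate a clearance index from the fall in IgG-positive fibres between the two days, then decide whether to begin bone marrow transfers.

A fibre takes up IgG when its membrane opens, whether or not it dies. The positive fraction is therefore P = N + L, where N is necrotic and L is leaky. The fall between days is

P₃ − P₆ = (N₃ − N₆) + (L₃ − L₆).

The first bracket reflects net removal of dead fibres, whereas the second can reflect recovery. With weakened autophagy, L₃ can cover most of a section, making poor clearance look excellent.

Both classes can internalise dystrophin, so separate them by morphology, scoring whole sections blind. Assign positive fibres to L when they have peripheral nuclei, no surrounding infiltrate, and the size and shape of their genotype's uninjured fibres. Assign infiltrated, typically small or irregular positives to N. Using group means, the index becomes (N₃ − N₆) / N₃, assuming little new death and comparable total fibre counts.

Excluding L assumes those fibres survive, which has limited support. Inspect their region on day 6. Full-sized, IgG-negative fibres with peripheral nuclei support the exclusion, while small, centrally nucleated fibres containing embryonic myosin undermine it.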